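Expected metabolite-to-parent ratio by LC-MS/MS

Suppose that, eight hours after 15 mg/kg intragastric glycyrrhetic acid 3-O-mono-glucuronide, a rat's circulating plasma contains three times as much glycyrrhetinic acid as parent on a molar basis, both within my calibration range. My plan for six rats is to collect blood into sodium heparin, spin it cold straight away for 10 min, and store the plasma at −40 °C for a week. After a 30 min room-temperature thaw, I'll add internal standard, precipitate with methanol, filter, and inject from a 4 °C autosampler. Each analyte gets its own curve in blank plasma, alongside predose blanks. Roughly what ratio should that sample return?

Let's start with what the detector counts, which is ions of a chosen mass transition at a chosen retention time. The two compounds ionize and recover differently, but each has its own curve in plasma, so those differences largely cancel when we compare calculated concentrations.

Now suppose the rat had made no glycyrrhetinic acid. Could we still see some? The parent can shed its sugar in the ion source and appear in the metabolite channel, and predose blanks would miss that. But this signal sits at the parent's retention time, normally well ahead of the aglycone. Even with coelution, an illustrative 10% contribution would only move us from 3 to 3.1.

We could also make real aglycone in the tube through β-glucuronidase activity. To push the ratio from 3 to 4, we would need to hydrolyse 20% of the parent, giving 3.2 over 0.8. However, this is an ether glucuronide, without the lability of an acyl glucuronide, and the mammalian enzyme prefers acidic conditions. Prompt cold spinning, a week frozen and half an hour of thawing give it little opportunity before methanol stops it. Even 5% conversion would give only about 3.2.

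So we should get a metabolite-to-parent ratio of about 3 on a molar basis. If our curves are in ng/mL, we multiply by the molecular weight ratio, 471/647, and expect about 2.2.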